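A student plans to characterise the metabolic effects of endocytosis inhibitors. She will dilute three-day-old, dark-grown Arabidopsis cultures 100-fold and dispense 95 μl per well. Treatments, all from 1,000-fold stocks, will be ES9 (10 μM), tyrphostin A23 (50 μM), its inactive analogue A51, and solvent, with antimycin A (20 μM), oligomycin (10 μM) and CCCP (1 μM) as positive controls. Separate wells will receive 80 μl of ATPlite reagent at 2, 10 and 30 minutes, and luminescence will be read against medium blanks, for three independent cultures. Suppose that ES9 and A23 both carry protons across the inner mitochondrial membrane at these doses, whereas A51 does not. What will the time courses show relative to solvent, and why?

Dark-grown cells have no photosynthetic ATP supply, so I expect them to depend mainly on oxidative phosphorylation. A proton carrier dissipates the gradient that drives ATP synthase and can make the enzyme hydrolyse ATP instead. Because the ATP pool in active cells turns over in roughly a minute or less, and these small compounds enter quickly, depletion should begin within the first sampling interval.

Could glycolysis hide it? The medium presumably contains sucrose, and the cells can ferment. However, fermentation yields roughly a tenth as much ATP per sugar or less, so maintaining the pool would require a very large, immediate rise in flux or cut in demand. I expect it to support a residual level without preventing the fall.

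I also wonder whether the compounds could dim the luciferase reaction directly. Tyrphostins are yellow, but they absorb mainly well below the enzyme's emission near 560 nm, so filtering should be small. Enzyme inhibition would have to be strong, after nearly twofold dilution by reagent, to imitate substantial depletion, and nothing given suggests that. Adding each compound to an ATP standard would check it. Proton transport itself does not affect a soluble enzyme in a buffered lysate.

I therefore expect ES9 and A23 to lower luminescence relative to solvent, probably detectably at 2 minutes, more clearly at 10, and towards a low plateau by 30. A51 should stay near solvent. CCCP should lower ATP by the same mechanism, although 1 μM may give a less complete effect. Antimycin A and oligomycin should also lower it, by blocking complex III and ATP synthase respectively, with the alternative oxidase possibly softening antimycin's effect. The exact depths and ranking aren't predictable, and since inhibitors and uncouplers both deplete ATP, the curves will show energy loss without themselves identifying uncoupling as its cause.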